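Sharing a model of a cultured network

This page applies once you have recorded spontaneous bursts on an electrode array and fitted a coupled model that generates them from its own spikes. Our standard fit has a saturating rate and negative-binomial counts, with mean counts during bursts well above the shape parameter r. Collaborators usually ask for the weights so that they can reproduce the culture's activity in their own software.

1. Send r and the sampler with the weights. Overdispersion appears to terminate bursts, because empty bins interrupt excitation while big counts add little at saturation.
2. For Poisson software, multiply each mean by an independent Gamma(shape r, scale 1/r) draw per electrode and bin. Without this, expect bursts to stay frequent but run long.
3. Avoid substituting a Poisson refit, because it changes the couplings and tends to make bursts very sparse.
4. Simulate both samplers freely and report durations and intervals, because the size of these effects is not established.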